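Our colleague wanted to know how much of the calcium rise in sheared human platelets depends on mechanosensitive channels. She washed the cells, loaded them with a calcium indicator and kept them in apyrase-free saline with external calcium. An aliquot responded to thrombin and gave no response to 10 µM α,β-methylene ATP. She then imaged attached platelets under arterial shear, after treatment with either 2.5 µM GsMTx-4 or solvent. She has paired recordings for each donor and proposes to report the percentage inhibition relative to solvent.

On review, her comparison is the right one for this preparation.

The thing to consider with GsMTx-4 is whether the ATP-gated channel P2X1 is working. At 2.5 µM, the peptide cuts P2X1 calcium responses by about 40%. Where the channel stays functional, as it does with added apyrase or with the ectonucleotidases of whole blood, a solvent comparison can credit mechanosensitive channels with too much. One would then block P2X1 with 1 µM NF449 and compare NF449 plus GsMTx-4 against NF449 alone.

Her platelets, however, had no apyrase and did not respond to α,β-methylene ATP, a P2X1 agonist. External calcium was available, and the thrombin response shows that the cells and dye worked. P2X1 is therefore desensitised, leaving no response for the peptide to reduce. NF449 is unnecessary, and she can proceed as follows.

1. Measure the shear-evoked calcium rise above the resting baseline, using the same time window in every recording.
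2. Average the recordings within each donor to obtain one solvent value, C, and one GsMTx-4 value, G.
3. Calculate 100 × (1 − G/C) for each donor.
4. Report the individual percentages with their mean and confidence interval, stating that the solvent response is the denominator.
5. Describe the buffer and the agonist check in the methods, so that readers can see why two arms were enough.

She should call the result the GsMTx-4-sensitive part of the calcium response, which in these cells is independent of P2X1. Piezo1 is the leading candidate for carrying it, but she would need genetic evidence to make that attribution.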